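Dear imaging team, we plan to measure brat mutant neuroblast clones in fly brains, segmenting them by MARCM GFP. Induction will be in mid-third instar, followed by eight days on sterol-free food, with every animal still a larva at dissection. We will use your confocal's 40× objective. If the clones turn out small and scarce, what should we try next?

Tumor loss during metamorphosis is the obvious concern, but your animals never get that far. I would look instead at your reliance on a label that ageing cells must keep making. Cells that wind down can go dark where they sit. In fly wing discs, for example, a stress reporter fades from cells far into death, probably because dying depletes it. Your segmentation could likewise omit inactive cells and suggest regression.

This happens with late-induced prospero clones: after a week in non-pupariating larvae, the neuroblasts look quiescent and many lose GFP, though Miranda remains. For brat it is only a suspicion. To test it, stain for Miranda and GFP at days three and eight. Find supernumerary Miranda clusters against matched uninduced brains, count all their cells, and then score GFP. Steady counts with a falling green fraction would indicate label loss.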